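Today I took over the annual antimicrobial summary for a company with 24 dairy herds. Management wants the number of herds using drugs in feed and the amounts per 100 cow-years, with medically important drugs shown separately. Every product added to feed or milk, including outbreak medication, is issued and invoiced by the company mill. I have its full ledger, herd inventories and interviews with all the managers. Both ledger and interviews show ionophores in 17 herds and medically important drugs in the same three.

My first question is whether a drug could reach the feed without reaching the ledger. That happens where veterinarians sell premixes directly. Managers may omit those short treatments too, and matching sources then give only a minimum until veterinary prescriptions and sales are checked. Here even outbreak medication is invoiced by the mill, so that route does not exist. The ledger and interviews will do.

First, I will list each medicated delivery by herd, date, drug, concentration and quantity, and mark the medically important drugs.

Second, I will count every herd with a purchase or reported use. That gives 17 of 24 for ionophores and three of 24 for medically important drugs.

Third, I will calculate grams of drug as kilograms of feed × concentration in mg/kg ÷ 1000. Where an interview gives no feed quantity, I will use animals × treatment days × daily intake. My default daily intakes are 2% of body weight for total dry matter, 2 kg for calf feed, and 15 g of milk replacer powder per kilogram of body weight.

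Fourth, I will check that the durations are days actually treated, and whether calf numbers mean those present or those raised over the year. I can phone the managers about any blanks.

Fifth, I will prorate deliveries that straddle the reporting year, divide the grams by cow-years from the inventories, and multiply by 100.

Sixth, I will compare ledger and interview amounts using Lin's concordance coefficient and Bland–Altman plots. Medically important drugs get their own comparison, because ionophores will probably dominate the total, though with three users it will be rough.

The summary will give three herds as the count for medically important drugs, with the ordinary note that invoiced amounts describe what was supplied and do not prove it was all fed.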